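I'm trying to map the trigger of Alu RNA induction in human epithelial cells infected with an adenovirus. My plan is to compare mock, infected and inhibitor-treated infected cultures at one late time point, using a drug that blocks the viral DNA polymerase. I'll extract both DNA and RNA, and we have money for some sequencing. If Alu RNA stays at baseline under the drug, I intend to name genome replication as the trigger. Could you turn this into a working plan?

A loss under the drug would not be enough to name the trigger. In HSV-1-infected fibroblasts, polymerase inhibitors eliminate host tRNA induction, yet a virus that lacks the regulator ICP4 and cannot replicate induces about as well as wild type. Your Alu assay could mislead in the same way, so build in these checks.

1. Keep your three groups and add a later harvest. At a single time point, a postponed response looks like an absent one.

2. Include a mutant that fails to replicate because of a regulatory defect, if you have or can borrow one. This is the most valuable addition, since it stops replication by a different route.

3. Measure Alu RNA and viral genomes in every group. Compare qPCR values with an input sample to verify each block in your cells at your dose.

4. Measure total viral RNA throughout, including under the drug. Add ERCC spike-ins to 500 ng of total RNA, remove ribosomal RNA and sequence. Divide viral mapped reads by spike-in reads and multiply by one million. If no mutant is available, see whether the drug lowers this value before you spend time making one.

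5. Look for induction under any verified block. That would show that replication is not strictly necessary, though it might contribute in an ordinary infection. If Alu RNA rises under the drug itself, you need no mutant.

6. If every block removes the response, vary the input dose and see whether Alu RNA returns when viral RNA matches that of an inducing infection. A negative regulatory mutant does not demonstrate dependence, since it has expression defects of its own.

If the drug removes the response, describe Alu induction as sensitive to polymerase blockade, and hold off naming a trigger until you have the mutant and RNA comparisons.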